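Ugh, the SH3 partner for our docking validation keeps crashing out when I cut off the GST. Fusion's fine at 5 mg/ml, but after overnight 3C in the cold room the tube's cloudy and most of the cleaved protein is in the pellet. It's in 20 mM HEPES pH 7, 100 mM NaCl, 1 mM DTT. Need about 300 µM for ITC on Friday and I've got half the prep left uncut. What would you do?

My best bet is that the free SH3 is poorly soluble in that buffer and GST was holding it in solution. Your fusion is only about 150 µM, so keep the rest uncut until you have better conditions. Calculate the pI of the cleaved sequence, including leftover linker. If it's near 7, move at least a unit away.

Today, set up 50 µl cleavages at your current pH and the new one (try 8), each with 100 mM NaCl, 300 mM NaCl, or 300 mM NaCl plus 50 mM each of arginine and glutamate. Include one with the fusion diluted to 1 mg/ml. After 3 to 4 hours, spin and run supernatant and pellet on a gel, then check again in the morning.

Cleave in the winning buffer, gel filter and concentrate a small portion first. If only dilution helps, you're hitting a solubility limit. If nothing helps, suspect domain boundaries trimmed too tightly, which means recloning.

You may not need 300 µM, though. Put the SH3 in the cell at 20 to 30 µM and its partner in the syringe at 200 to 300 µM, which suits a Kd up to a few micromolar. Failing that, titrate the uncut fusion with a GST-only control, remembering that GST dimerises. Either way, dialyse both partners together and swap DTT for 0.5 mM TCEP for a cleaner baseline.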